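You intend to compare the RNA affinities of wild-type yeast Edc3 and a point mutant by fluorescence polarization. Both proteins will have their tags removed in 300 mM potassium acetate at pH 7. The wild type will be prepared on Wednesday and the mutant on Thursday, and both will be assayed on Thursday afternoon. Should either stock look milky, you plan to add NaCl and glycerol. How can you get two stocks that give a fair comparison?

Edc3 condensates dissolve in arginine, and they dissolve more readily at one hour old than at 24 hours. They resist NaCl and glycerol, although screening cannot rule out an effective dose of either. Your planned additives may therefore leave protein condensed, and stocks of different ages may recover unequally, which could pass for a difference in affinity. Low concentration is no safeguard, because Edc3 condenses below one micromolar in this buffer.

1. Cleave small amounts of both proteins side by side, and note when condensates appear under the microscope.

2. About an hour later, treat aliquots with buffer alone, NaCl, glycerol or a range of arginine concentrations. Match pH and protein concentration, and titrate the mutant separately. The hour is a practical target and is not a known cutoff.

3. Treat a second set at 24 hours to see how much more arginine a delay requires.

4. Image the aliquots, centrifuge them, and run the supernatants on a gel to measure soluble Edc3.

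5. Test those supernatants for RNA binding. The disappearance of droplets does not by itself show that functional protein has returned.

6. Test never-condensed protein with each additive as well. If its binding also falls, the additive is interfering with the assay.

RNA makes these condensates easier to dissolve with arginine, but leave it out of these stocks because it would compete with your probe. Cleaving in arginine is another option, though it is unproven and you would need to verify cleavage, yield and activity first.

If salt or glycerol gives active protein for both variants, use it. Otherwise, choose the lowest arginine concentration that recovers both, prepare them on the same day, and treat them equally early. Fit the curves using the measured soluble concentrations, with identical additive levels in every well.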